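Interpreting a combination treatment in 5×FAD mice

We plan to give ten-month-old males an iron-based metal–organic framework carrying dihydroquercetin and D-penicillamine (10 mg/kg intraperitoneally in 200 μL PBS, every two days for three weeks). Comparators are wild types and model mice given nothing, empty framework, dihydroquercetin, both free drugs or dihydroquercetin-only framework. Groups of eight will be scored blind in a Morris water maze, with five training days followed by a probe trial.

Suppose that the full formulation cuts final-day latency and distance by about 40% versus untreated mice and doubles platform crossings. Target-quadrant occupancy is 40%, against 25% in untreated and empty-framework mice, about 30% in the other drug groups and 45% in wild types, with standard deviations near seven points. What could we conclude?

A mouse lowered into the pool has to swim, orient itself and find the way out. An ageing 5×FAD male might swim slowly, and a treatment that simply made him fitter could shorten his latency. To explain a 40% reduction, though, he would have to swim about 1.7 times as fast along the same route. Your mice cut distance by the same proportion as latency, which implies essentially unchanged speed. In the probe trial, faster aimless swimming could add crossings, but would leave quadrant occupancy near the chance level of 25%. A mouse spending 40% of its time there is searching in the right place.

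He also experiences repeated restraint and injection, followed by wet waits between trials, so habituation or stress could alter his performance relative to an untreated mouse. However, the empty-framework mice go through the same routine and remain at chance, making handling or the carrier alone an unlikely explanation.

With eight mice and standard deviations near seven points, the standard error of a group difference is roughly 3.5 points. The 15-point advantage over untreated and empty-framework mice is convincing. The 10-point advantage over the other drug groups is reasonably supported, though closer to the threshold after correction for multiple comparisons. The five-point gap from wild types is too uncertain to establish either a remaining deficit or full recovery.

You could conclude that the full formulation substantially improves spatial learning and memory in these male 5×FAD mice, approaching wild-type performance and probably outperforming the free drugs and the dihydroquercetin-only framework. Swim speed does not account for that pattern. Claiming synergy, or that both drugs are necessary, would require a penicillamine-only framework group, and attributing the benefit to chelation or amyloid clearance would require tissue measurements.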